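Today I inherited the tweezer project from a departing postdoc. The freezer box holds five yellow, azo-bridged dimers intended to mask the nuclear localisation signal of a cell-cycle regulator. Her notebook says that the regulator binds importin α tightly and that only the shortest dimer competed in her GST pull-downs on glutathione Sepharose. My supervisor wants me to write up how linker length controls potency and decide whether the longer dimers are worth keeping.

I cannot write about linker length yet, because her blots might reflect how strongly each dimer clings to Sepharose. An adsorbed inhibitor can look dead. I will see whether beads without regulator stay yellow or hold more importin when each dimer is present. If so, I lose that blot and keep the compound.

For potency I need anisotropy curves. I will give 50 nM Cy5-tagged signal peptide a fixed preincubation with 20 µM dimer, one isomer at a time, and only then start adding importin. Starting from the finished complex could fail, as tweezers may not prise it apart. My importin stock must carry peptide and dimer at those same concentrations.

Quadratic fits will give me KD(apparent)/KD(solvent) for every dimer. High, repeatable ratios earn a place, while ratios indistinguishable from one do not. I will check intensity, free dye and aggregation too. This assay detects inhibitors better than it orders them, so unless the curves saturate and the confidence intervals separate, I will claim no trend with length.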